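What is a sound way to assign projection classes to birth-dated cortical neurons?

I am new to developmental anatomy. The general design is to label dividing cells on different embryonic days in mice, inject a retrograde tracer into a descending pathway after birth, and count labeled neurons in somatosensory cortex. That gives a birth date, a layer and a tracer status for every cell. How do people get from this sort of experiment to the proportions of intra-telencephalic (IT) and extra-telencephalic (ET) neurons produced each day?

Immature IT neurons broadly grow axons into the corpus callosum, even many that will later withdraw them, while traced ET neurons hardly ever do. For a short period, therefore, you can recognize IT cells by filling that tract.

Descending tracer cannot do the same job by elimination. A small deposit in the peduncle or internal capsule marks predominantly E13.5-born cells and hardly any from E12.5. Those older cells are also non-callosal. Treat every blank cell as IT and you create an early IT wave that can flip the apparent order of production.

Start with cohorts spanning E12.5 through at least E14.5, taking the plug morning as E0.5. The last date matters because it supplies much of the deep IT population.

Operate at P5, ahead of most pruning, and aim for the tract itself, since injecting cortex samples only part of it. Load 0.5% fluorescent cholera toxin B. At 0.5 mm from the midline, make one penetration 1.0 mm behind bregma and another 1.4 mm behind it. Deliver about 460 nl in each, across depths of 1.05–1.35 mm, without exceeding roughly 9 nl per second. Refine the coordinates beforehand in pilot pups, checking at two hours that the dye is restricted to the callosum.

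At P10, inspect the other hemisphere. A good fill marks most upper-layer and layer 5A neurons and just under a third of layers 5B and 6. Reject weak fills, which make ET cells look too common. The tracer should mostly avoid CTIP2-positive cells and barely overlap a second color injected subcortically in a few animals.

Then score labeled deep excitatory cells as IT and unlabeled ones as presumptive ET. For each day and layer, the IT proportion equals labeled birth-dated excitatory cells over all birth-dated excitatory cells.

Completeness in deep layers is not firmly established, so give cells that neither route labels their own category and test markers such as TLE4. These assignments do not reveal ET subtypes or adult wiring.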